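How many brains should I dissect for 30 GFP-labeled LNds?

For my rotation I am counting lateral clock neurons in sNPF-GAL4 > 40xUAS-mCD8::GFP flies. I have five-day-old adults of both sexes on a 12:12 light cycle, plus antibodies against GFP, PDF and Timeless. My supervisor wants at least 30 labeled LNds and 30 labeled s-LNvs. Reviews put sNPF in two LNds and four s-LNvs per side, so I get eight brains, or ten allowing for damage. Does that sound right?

**Best answer**

Multiplying up from the peptide map is the common way to plan this, but here it can overestimate your yield tenfold or more. It assumes that GAL4 follows all of the gene's regulation. sNPF-GAL4 seldom gives visible signal in these neurons, even with your reporter and anti-GFP. Budget for roughly none in females, and fewer than 0.5 s-LNvs and 0.5 LNds per hemisphere in males. More amplification may barely help.

Here is what I would do.

1. Look for counts from your exact driver, reporter and sex. My figures have a slim basis in a single line, and prove neither a sex difference nor total absence in females. Another insertion or a knock-in might do better.
2. Turn your ten brains into a pilot, with five of each sex tallied separately. Collect around ZT20, eight hours after lights-off, when Timeless is abundant.
3. Use all three antibodies. With the GFP channel hidden, mark the small PDF-positive ventral cells and the Timeless-positive, PDF-negative LNds. Then reveal GFP and score each one. Check that the mushroom bodies are green, which shows that the cross and staining worked.
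4. For each class, estimate the brains needed as k/(2rf), where k is your target, r is positives per hemisphere and f is the countable fraction of hemispheres. Supposing r is 0.25 and f is 0.75, thirty LNds would take 80 brains.
5. If r is nearly zero, ask your supervisor about switching drivers or reporting an upper bound. With no positives in n brains, the 95% limit on the fraction of brains with labeling is 1 − 0.05^(1/n), or 26% for ten.
6. Write down animals, hemispheres, identified cells and positive cells for every group.

Have that conversation before scaling up. Also remember that a GFP-negative neuron can still contain sNPF, so a blank result would not contradict your reviews.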